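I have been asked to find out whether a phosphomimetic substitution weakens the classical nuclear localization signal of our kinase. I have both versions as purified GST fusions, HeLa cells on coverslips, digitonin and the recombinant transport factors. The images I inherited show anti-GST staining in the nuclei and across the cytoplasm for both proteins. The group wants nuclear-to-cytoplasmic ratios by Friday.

My denominator worries me. GST fusions can cling to cytoplasmic remnants through the washes, and background that doubles the cytoplasmic signal halves the ratio. Keeping detergent out to protect the envelope would leave that error in place.

I will include 0.01% Triton X-100, diluted from an intermediate stock. That dose can suppress sticking while nuclei still exclude antibodies and accumulate cargo. After digitonin and washing, the cells get the Triton with 1 µM each of cargo, importin β1 and NTF2, plus importin α, 2 µM Ran and an energy-regenerating system. I will incubate for 60 minutes at room temperature, wash, fix and measure at least 30 cells per condition.

The evidence is only qualitative, so I will compare no blocker, Triton and 1% BSA at identical settings. BSA is slightly less effective, and I cannot assume 0.1% would do.

I also need to verify integrity. With no staining detergent, anti-PARP should stay out after the full incubation but enter after 0.25% Triton. A cargo-sized dextran should stay out too, and import must require receptors and energy. If nuclei leak, I will lower the Triton or use 1% BSA.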